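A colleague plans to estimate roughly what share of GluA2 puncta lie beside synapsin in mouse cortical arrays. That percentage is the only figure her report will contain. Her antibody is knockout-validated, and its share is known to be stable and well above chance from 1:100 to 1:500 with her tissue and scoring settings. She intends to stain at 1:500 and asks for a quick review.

Her plan is sound. Dilution becomes a trap when a steady share is taken as evidence that synapses are still being fully counted. For some validated glutamate receptor antibodies in mouse cortex, detections per volume fall severalfold while the share hardly moves.

She is reporting only the share, however, and its stability is already established for her antibody, settings and dilution range. Losing detections would not alter that rough answer, so a further titration for density would add nothing she needs. She should stain at 1:500 and report the percentage as planned.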